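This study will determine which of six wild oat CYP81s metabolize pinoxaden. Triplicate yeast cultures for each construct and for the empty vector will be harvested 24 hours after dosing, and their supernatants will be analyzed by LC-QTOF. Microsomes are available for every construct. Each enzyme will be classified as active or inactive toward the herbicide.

The primary endpoint will be the carboxylic acid ([M+H]+ 347.160), above empty-vector background and confirmed by MS/MS. The alcohol (333.181) and aldehyde (331.165) will be secondary endpoints, because prolonged culture can drain both into acid despite host reductases. Scoring the plant's alcohol alone would risk false negatives. As precedent is sparse, additional early samples will check for transient alcohol.

All constructs will enter the culture assay regardless of microsomal results. Because either format can miss activity, classification as inactive will require negatives in both, even where a control substrate is oxidized.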